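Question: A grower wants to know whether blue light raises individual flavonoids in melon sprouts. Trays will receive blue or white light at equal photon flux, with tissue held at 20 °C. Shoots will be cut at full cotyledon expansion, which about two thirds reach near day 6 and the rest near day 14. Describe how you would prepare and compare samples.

Model answer: Unequal lamp heating is the obvious concern, but tissue temperature is controlled. More important, each tray yields two distinguishable populations. If only one responds, measuring them together makes a large, specific change look small and general. Kidney cells lacking the protein Rac1, for instance, overactivate a contraction regulator just before division, yet extracts mixing all phases of the cell cycle can look normal.

Here the two picks correspond to those phases, so blending them could lead the grower to dismiss a useful lamp. Early and late melon sprouts can differ in phenolics more than moderate salt treatments do, and can respond differently to salt. Whether their light responses differ needs testing.

I would therefore count, weigh and freeze-dry each tray's picks separately, sowing enough for the smaller to give 0.1 g dry. For each flavonoid, I would fit light, cohort and their interaction, with tray as a random effect, then compare lamps within cohorts and report cohort shares.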